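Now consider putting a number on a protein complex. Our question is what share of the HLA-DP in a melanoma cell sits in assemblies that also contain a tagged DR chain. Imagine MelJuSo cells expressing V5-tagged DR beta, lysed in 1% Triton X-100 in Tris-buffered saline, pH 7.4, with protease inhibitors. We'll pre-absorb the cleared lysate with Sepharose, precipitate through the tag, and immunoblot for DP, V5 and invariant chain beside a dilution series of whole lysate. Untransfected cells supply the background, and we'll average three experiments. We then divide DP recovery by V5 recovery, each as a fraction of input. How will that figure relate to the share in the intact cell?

We should get a reasonable estimate of the share in the intact cell. We might wonder whether Triton strips class II from invariant chain, which links the heterodimers, and so makes us undercount. That would require substantial dissociation during lysis and washing, but class II binds invariant chain through both its peptide groove and additional contacts, and the complex routinely survives cold, nonionic detergent at neutral pH.

Dividing by V5 recovery corrects for incomplete precipitation, the dilution series puts each antibody on its own scale, and untransfected cells give us the background to subtract. If we recovered 4% of DP and 40% of V5, for example, we would estimate that about 10% of DP shares assemblies with tagged DR.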